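A yeast geneticist would naturally assume that a good positive control validates a negative result. Yet antibody capture of RNA–DNA hybrids from purified DNA can succeed at a steadily expressed gene and miss those at a newly activated one. The latter probably fall apart during extraction and digestion, so the better method starts by crosslinking the cells.

Enzymologists meet something similar when they wash a kinase bound to its substrate on beads. The pair holds, but the ADP in the kinase's pocket probably escapes. Added ATP then separates the proteins without the usual regulators, which appear dispensable unless ADP is restored. In both cases, something durable comes through preparation and conceals a likely loss of something fragile.

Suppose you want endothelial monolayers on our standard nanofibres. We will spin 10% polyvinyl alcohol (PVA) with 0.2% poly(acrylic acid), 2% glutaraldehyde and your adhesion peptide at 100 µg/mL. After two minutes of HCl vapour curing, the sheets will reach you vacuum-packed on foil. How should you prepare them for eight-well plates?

Removing acid is also an extraction, and the least secure ingredients go with it. The cured mesh is your reassuring survivor, like the control gene or protein pair. The peptide corresponds to the unstable hybrids or ADP. Start with water or medium and it leaches away, leaving attachment at plain-PVA levels and suggesting that your cells ignore it.

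As with the hybrids, protection must come first, although neither example could tell you what to use. Transfer the dry sheets directly into 1 M NaOH, handling it as a corrosive, and leave them for 12 hours at room temperature. This retains the peptide without separate coupling, though how is unknown. Then change them through culture medium until they no longer shift its pH, and proceed to mounting and ultraviolet treatment.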